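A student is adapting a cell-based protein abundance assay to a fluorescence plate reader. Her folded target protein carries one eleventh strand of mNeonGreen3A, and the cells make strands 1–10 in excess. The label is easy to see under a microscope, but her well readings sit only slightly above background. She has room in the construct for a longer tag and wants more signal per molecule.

Would the usual first move, repeating the tag four times, work? It would add only about a third more signal. Modeling suggests, without proving, that native copies stick together.

What should she change? She should trim the last aspartate and two methionines from every repeat, keeping the spacers. She should then try adding one or two terminal aspartates, with and without tyrosine at position 12.

How should she choose? She should compare the variants as arrays beside the native array, normalizing to a reference from the same transcript. Single tags can conceal the defect.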